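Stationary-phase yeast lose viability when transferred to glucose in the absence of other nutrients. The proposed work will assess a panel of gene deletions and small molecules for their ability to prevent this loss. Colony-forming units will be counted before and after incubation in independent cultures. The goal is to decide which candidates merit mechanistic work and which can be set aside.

No candidate will be set aside on results from 2% glucose alone. That conventional dose, 110 mM, kills about as thoroughly as 10 mM but can obscure some three logs of rescue, even in a well-replicated assay with a working positive control.

1. We will standardize on washed 48-hour cultures at OD600 1.3, incubated for 72 hours at 37°C with 2% sorbitol throughout.
2. Wild type will receive 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. The screening dose will be the smallest that reaches the killing plateau, provided that the plateau is not the limit of plating detection. If titration is impossible, we will provisionally use 10 mM (1.8 g/L).
3. All candidates and matched controls will be run at both the screening dose and 110 mM. A briefer incubation at 110 mM will not replace the lower dose, because it is not known to restore rescue.
4. Molecules will be added at about 1, 10 and 110 mM, since weak nitrogen sources may need the most. Arginine will be limited to 1–10 mM because it inhibits growth. Glucose-free controls will be included, but molecules that are toxic alone will be retained, as they may still protect.
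5. Survival will be S = final CFU / initial CFU, and protection will be log10(S_test / S_control). We will report confidence intervals for protection at each dose and for the difference between doses.
6. Low-dose supernatants will be assayed to rule out glucose exhaustion. Hits will undergo reactive oxygen and propidium iodide staining after one hour of exposure.

Candidates will be reported as protective at both doses, dose-dependent, or without detected protection at the doses tested. The last category does not exclude small benefits.

The guide concentrations have support from only one auxotrophic background, so we will repeat the titration whenever background or density changes. Conclusions will not extend to exponential-phase cells, which die quickly with necrotic features.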